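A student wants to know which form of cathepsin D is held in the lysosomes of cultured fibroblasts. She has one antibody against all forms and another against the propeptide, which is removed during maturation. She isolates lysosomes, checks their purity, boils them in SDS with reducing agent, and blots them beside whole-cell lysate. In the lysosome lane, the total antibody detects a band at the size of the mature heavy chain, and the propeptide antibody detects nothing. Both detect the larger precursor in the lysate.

**1. When can a missing propeptide signal give a false impression of cleavage?**

It can do so in fixed cells, where folding or a binding partner may cover the propeptide in one compartment. Intact precursor then stains with only the total antibody. Such images need a comparison with cells that have precursor but no detectable cleaved form.

**2. Could that explain her result?**

No. She boiled the lysosomes in SDS with reducing agent before either antibody met the protein. This unfolds the chain and strips away binding partners, so any propeptide is exposed. The precursor band in the lysate also shows that the propeptide antibody works on this blot.

**3. What should she do and conclude?**

She should read the blot as usual, matching each band to its expected size and antibody reactivity. The lysosomal band has the mature size and lacks the propeptide, so she can report mature cathepsin D with no detectable precursor in that fraction. She needs no additional control cell line to say so.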